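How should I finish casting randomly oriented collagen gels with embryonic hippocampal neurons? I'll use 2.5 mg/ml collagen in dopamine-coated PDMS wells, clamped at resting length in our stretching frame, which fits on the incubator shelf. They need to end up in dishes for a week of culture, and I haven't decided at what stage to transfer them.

**Best answer:** Whenever you free an elastic support, ask whether it will spring back on what it carries. Stored strain compresses an attached solid, and probably the cells within it. This is why timing matters for aligned gels: releasing a 50% stretch after setting kills most of these neurons within three days, whereas release at about five minutes spares them.

Your PDMS is at resting length, so it has no stretch to give back. Opening the clamps won't shorten the gel.

Just let it set first, as with any ordinary collagen culture. Load the mixture ice-cold, leave the frame level at 37 °C for 30 minutes, then unclamp, move the wells to dishes and add warm medium.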